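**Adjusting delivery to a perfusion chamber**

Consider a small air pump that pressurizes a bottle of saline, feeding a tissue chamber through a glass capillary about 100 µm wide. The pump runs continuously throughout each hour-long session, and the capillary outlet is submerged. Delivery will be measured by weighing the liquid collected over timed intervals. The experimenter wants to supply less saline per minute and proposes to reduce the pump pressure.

These readings arise from steady flow through a fixed resistance, so the volume collected per minute falls as pressure falls. Reducing pressure can backfire when a diaphragm pump is pulsed to make its smallest repeatable droplet, because stable ejection then takes longer pulses and the minimum volume rises. Here the pump runs throughout the session, and no shortest pulse is involved.

Lower the pressure as proposed and let the flow settle. Divide the collected mass by the saline's density and the collection time, and keep the pressure that gives the desired rate.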